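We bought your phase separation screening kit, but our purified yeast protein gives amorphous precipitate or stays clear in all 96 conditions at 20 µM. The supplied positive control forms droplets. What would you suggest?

Since the positive control works, the reagents and imaging are probably fine. Most likely the screen is stepping over a narrow droplet window, or your protein is partly aggregated before it goes in. I'd try the following in order.

1. Check the stock. Spin it at about 20,000 g for 10 minutes, remeasure the concentration and inspect it in storage buffer alone. Substantial loss, or a void peak on size exclusion, calls for freshly gel-filtered, unfrozen protein. An A260/280 above about 0.7 suggests nucleic acid carryover, which a nuclease and high-salt wash should reduce.

2. Screen between clear and precipitated wells. Choose three or four similar pairs and try 1, 2, 5, 10 and 20 µM protein, stepping salt from 50 to 500 mM or crowder from 0 to 10%. Add protein last, and image immediately, at 10 minutes and at an hour, because droplets can harden into clumps. Use passivated glass.

3. Check what comes in with the protein. Salt or glycerol from the stock can keep wells clear, so aim for no more than a tenth of the final volume. MBP and similar tags can also suppress droplets, and are best cleaved in the well, with a protease-only control.

4. Supply the missing trigger. For an RNA binder, titrate about 10 to 200 ng/µl RNA, and otherwise add any known partner. Several yeast stress proteins respond to acidification or heat, so try pH 5.5 to 7.5 and a brief shift from 30 to 42 °C if that fits its biology.

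The quickest diagnostic is to dilute fresh precipitate into storage buffer. If it dissolves, assembly is reversible and the finer screen is promising. If it persists, work on protein quality and milder conditions first.

If neither helps, try adding labelled protein to yeast lysate, or testing its domains separately. If it purifies as stable rings or filaments, these may clump where free subunits would condense, so try an assembly-defective mutant, or premix and assay it in just enough urea to dissociate them without unfolding the core. Some proteins naturally form gels or need partners to condense. For further help, send us your plate map, images, construct details and storage buffer.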